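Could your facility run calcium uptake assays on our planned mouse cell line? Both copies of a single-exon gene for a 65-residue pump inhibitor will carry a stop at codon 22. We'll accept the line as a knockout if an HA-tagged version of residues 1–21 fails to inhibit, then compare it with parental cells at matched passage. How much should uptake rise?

Skipping of the edited exon is the familiar worry, but your gene has only one.

We are more concerned that your acceptance test combines a mutation with a label, since together they can destroy an interaction that survives either alone. In single-molecule work, a dye plus a mild mutation can erase a binding orientation that still dominates without the dye.

Your truncation could be that mild mutation, and HA the dye. Uptake might then not rise at all, wrongly suggesting that the inhibitor is unimportant.

We can't predict this for your protein, but in one other, a roughly twenty-residue remnant apparently works fully unless tagged. An inactive fusion therefore won't certify your line. Please include a complete coding deletion, which we'll run beside the parent and the untagged stop line. If uptake rises only in the deletion, test whether the untagged fragment brings it back down.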